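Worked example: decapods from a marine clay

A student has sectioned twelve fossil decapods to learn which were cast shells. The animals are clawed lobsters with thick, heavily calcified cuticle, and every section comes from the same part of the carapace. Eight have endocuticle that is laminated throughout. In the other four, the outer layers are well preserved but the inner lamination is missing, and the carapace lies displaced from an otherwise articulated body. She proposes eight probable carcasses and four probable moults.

Her reading is reasonable. Lamination misleads in thin-shelled prawns, whose cast shells can remain as finely layered as their carcasses. These specimens are heavily calcified lobsters, the kind of animal for which the criterion was developed. Resorption before moulting can explain the missing inner layers, and the displaced carapaces agree with that explanation.

Record the eight as probable carcasses and the four as probable moults, listing the evidence beside each. Retain the word "probable", because even in lobsters the criterion rests on limited material.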